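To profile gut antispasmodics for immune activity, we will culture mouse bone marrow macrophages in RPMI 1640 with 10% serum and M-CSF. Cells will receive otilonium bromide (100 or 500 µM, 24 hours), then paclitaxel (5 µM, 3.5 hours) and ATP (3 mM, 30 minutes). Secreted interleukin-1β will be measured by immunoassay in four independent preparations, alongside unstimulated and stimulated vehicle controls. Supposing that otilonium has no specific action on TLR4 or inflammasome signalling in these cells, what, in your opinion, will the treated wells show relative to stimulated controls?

The otilonium concentrations stand out. This is a quaternary ammonium compound with a long hydrophobic tail, structurally much like a cationic detergent. Its channel and receptor effects occur at roughly low micromolar concentrations or below, whereas 100 and 500 µM, about 56 and 280 µg/ml, lie where such amphiphiles damage membranes and mitochondria. Serum will bind some drug, but 10% serum supplies only roughly 40 µM albumin, which is unlikely to protect cells for 24 hours.

That matters because paclitaxel must prime living macrophages through TLR4 to make pro-interleukin-1β before ATP can trigger its processing and release. Cells killed during pretreatment will never make the precursor. Nor will their lysis release much cytokine, since unprimed macrophages contain very little. The vehicle controls suffer none of this damage and cannot correct for it.

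I therefore expect much less interleukin-1β than in stimulated controls, probably near the unstimulated background at 500 µM and substantially reduced at 100 µM. This would resemble strong anti-inflammatory activity, and could repeat in all four preparations, while reflecting only toxicity.

The authors should first run a dose series from about 0.1 to 30 µM, measuring viability and cell number after pretreatment and before adding ATP, which itself causes lytic death in primed cells. They should then compare cytokine output only at concentrations that leave the macrophages healthy. A decrease at the proposed doses would not demonstrate specific immune activity.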